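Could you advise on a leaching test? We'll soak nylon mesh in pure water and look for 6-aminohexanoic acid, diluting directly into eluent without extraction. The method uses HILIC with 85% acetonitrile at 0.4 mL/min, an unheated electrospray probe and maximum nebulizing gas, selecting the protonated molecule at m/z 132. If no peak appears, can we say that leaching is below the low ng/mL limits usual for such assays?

Poor recovery is the usual objection to a negative result, but you have no extraction in which to lose material. My concern is that you watch for one product of a step that could make several. Reactive conditions can reach groups that nobody intended them to, so that material turns up in unexpected forms. In DNA footprinting, for example, treatments meant to cut at guanine and adenine also cut at the thymine substitute aminoallyl-dU, for unknown reasons, and the extra fragments get misassigned.

Your reactive step is the spray. With tranexamic acid, a similar amine, an unheated source can put almost all the signal into an acetonitrile adduct, probably partly because desolvation is incomplete. Higher liquid and nebulizing flows worsen this, and the protonated ion can vanish while total signal climbs. I can only suspect the same of your compound, but you could end up clearing a mesh that leaches.

Inject a standard through the column in full scan, and record absolute intensities at 132 and 173 as you lower each flow. Try maximum drying, though it may not restore 132. If 173 still dominates, use it as precursor, choosing a skeletal fragment over simple solvent loss. For tranexamic acid, switching lowers the quantification limit about sixfold. Establish your own limit in spiked leachate, with accuracy within ±20% and CV at most 20%, and report negatives against that.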